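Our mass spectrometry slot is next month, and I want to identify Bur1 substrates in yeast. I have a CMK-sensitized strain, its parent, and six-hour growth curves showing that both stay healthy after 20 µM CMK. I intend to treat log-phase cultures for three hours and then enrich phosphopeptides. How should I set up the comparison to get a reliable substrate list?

Harvest at about 15 minutes, with parent and DMSO controls. Phosphorylation can rebound within roughly one cell cycle in liquid, so three hours could hide real substrates. Your healthy curves also leave sensitivity unproven. First spot dilute cells of both strains on agar with 10 µM CMK or DMSO, where the drug should suppress only the sensitized strain for days. If you need longer treatment, try redosing every 20–30 minutes. Labs disagree about this rebound, so blot Rpb1 linker phosphorylation from zero through 90 minutes, and at any later harvest, before committing samples.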